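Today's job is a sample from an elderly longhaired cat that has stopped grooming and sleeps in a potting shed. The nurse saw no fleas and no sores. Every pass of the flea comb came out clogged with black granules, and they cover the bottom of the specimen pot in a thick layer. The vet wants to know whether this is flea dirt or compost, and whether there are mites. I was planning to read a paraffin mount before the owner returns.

The usual approach is to examine the debris in liquid paraffin, and its flaw is that one or two small pieces of flea dirt can go unnoticed among everything else. That matters when a nearly clean coat is being checked and any trace would change treatment. For such a sample I would halve the dry material, test one half for reddish halos on wet blotting paper and accept a positive from either paper or slide.

Here, though, the granules form a thick layer in the pot. If they are flea dirt, I will meet them all over the slide, and missing a few will make no difference. Either test usually suffices with this much material, and I need the microscope for mites anyway. I'll keep to my plan.

1. I'll pull out the hair on a clean surface, so that the coverslip can lie flat.
2. I'll mix the debris and take a representative pinch, including pale scale as well as granules, because mites and eggs may be among the flakes.
3. I'll spread it thinly in liquid paraffin and add a coverslip. With so much available, I must avoid making the mount too dense to see through.
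4. I'll set ×40 total magnification, use moderate light and lower the condenser for contrast.
5. I'll scan the whole coverslip in rows. Dark red, comma-shaped or round particles mean flea dirt, whereas compost should look like irregular plant fragments and grit. I can't reliably make that distinction by eye.
6. I'll finish the scan even if the first field settles the flea question, since mites could be much scarcer.
7. I'll report flea dirt and mites separately. If I find no mites and the vet still suspects them, I'll mount more material.

If the slide is full of characteristic particles, I can report flea dirt without further confirmation.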